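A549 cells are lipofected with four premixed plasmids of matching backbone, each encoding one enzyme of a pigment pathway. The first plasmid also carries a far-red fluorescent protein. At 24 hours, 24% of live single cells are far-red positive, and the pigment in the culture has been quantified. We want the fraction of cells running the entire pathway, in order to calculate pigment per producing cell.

Each cell may receive thousands of plasmid copies. If every copy were expressed, almost no transfected cell would lack an enzyme. Uptake does not ensure expression, however, so cells can be negative, partial or complete, and extra DNA does not remove the partial class.

Let A be the fraction expressing anything, c the complete share of those, and q the share of partial cells showing our marker. Every complete cell shows it, so the marker-positive fraction is M = A[c + q(1−c)]. The complete fraction is therefore

Ac = M × c / [c + q(1−c)].

Partial cells express one to three of four equivalent plasmids, so q lies between 1/4 and 3/4. A provisional c of one third gives roughly 10–16% complete, rather than 24%.

That c has narrow support, and one color cannot determine it. To measure it, give all four plasmids different reporters, avoiding any pigment fluorescence. Compensate with single transfections, set each threshold with that plasmid omitted, and count live singlets above all four. Divide that culture's pigment by this count. Choose bright reporters, since dim ones make complete cells look partial.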